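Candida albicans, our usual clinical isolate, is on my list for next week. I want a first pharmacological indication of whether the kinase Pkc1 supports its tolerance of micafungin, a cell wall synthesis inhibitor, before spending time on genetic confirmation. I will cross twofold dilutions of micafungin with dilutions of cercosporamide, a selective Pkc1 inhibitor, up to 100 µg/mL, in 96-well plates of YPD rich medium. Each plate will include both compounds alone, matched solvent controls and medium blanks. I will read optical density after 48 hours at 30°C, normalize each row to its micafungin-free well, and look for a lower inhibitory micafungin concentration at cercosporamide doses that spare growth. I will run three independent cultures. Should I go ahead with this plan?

Cercosporamide can inhibit growth by itself, so a combination well might look sensitized simply because two harmful compounds are present. Normalizing each row to its micafungin-free well accounts for this. If cercosporamide alone leaves 90% of growth and micafungin leaves 60%, independent effects give 54%, which normalizes back to 60%. A clear fall below that indicates an interaction. The ratio becomes noisy when its denominator is small, but restricting interpretation to doses that spare growth avoids this.

Too little inhibitor might reach Pkc1 in rich medium, because uptake, efflux and competition with cellular ATP all weaken kinase inhibitors in intact cells. However, 100 µg/mL is about 300 µM, thousands of times the concentration that inhibits the isolated enzyme, and cercosporamide is active against whole Candida cells. The dilution series therefore has a good chance of including a useful window. Any solvent effect at the upper end will show in the matched controls.

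The growth conditions could also blur the endpoint. YPD at 30°C favors yeast-form growth, which keeps optical density reasonably informative, and 48 hours gives tolerant cells time to grow. The inhibitory concentrations may differ from those in standardized clinical testing, but the comparison is a shift within one plate. Three independent cultures should distinguish a reproducible shift from the usual single-dilution scatter.

Finally, a selective inhibitor may still touch other targets at high doses, so sensitization would not prove that Pkc1 is responsible. That would matter for a final mechanistic claim. Here the aim is only a first indication, with genetic confirmation to follow, and Pkc1 controls the cell wall integrity pathway that responds to impaired glucan synthesis. A shift would be a sensible reason to invest in that work.

None of these concerns is likely to undermine the experiment, and there is good reason for confidence that the checkerboard suits this preliminary question. Go ahead as planned.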